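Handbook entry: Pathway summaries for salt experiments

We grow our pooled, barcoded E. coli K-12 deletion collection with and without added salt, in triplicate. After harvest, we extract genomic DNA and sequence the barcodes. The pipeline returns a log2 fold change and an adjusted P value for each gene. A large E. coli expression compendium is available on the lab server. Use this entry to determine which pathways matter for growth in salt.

These fold changes arise as mutants multiply at different rates, shifting their barcode abundance.

1. Confirm what was counted. In RNA-seq, genes with habitually variable expression tend to dominate rankings, which can justify regressing out their transcriptional plasticity using a compendium. Our counts come from genomic barcodes and measure fitness, so that cause is absent.
2. Leave the fold changes unadjusted, because a gene's expression range does not set the scale of its barcode counts.
3. Check coverage and replicate agreement, since sparse barcodes are noisy, then run ordinary preranked enrichment.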